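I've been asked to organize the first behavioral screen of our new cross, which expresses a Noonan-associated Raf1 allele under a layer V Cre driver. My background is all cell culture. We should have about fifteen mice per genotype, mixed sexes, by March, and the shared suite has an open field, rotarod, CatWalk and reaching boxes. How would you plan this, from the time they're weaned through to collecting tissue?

I'd run open field, CatWalk, rotarod and then reaching, starting at about ten weeks old and allowing six to seven weeks. That puts training and food restriction last, where they can't affect the other tests. Book the suite, confirm protocol approval and practice on spare mice now.

At weaning, around three weeks, ear-mark and genotype, then house by sex with genotypes mixed. Use littermate controls, ideally including Cre-only animals, and have someone code the IDs. Weigh weekly and record deaths or seizures. Check where your driver recombines, using a reporter or PCR on heart, liver and cortex, because layer V drivers can be active elsewhere and some Raf1 alleles cause cardiomyopathy, which could mimic a motor deficit. Rbp4-Cre recombines in liver, so if that's your driver, compare liver-to-body weight ratios in a few spare mutants and littermates before testing. Liver disease alone can reduce open field activity.

Handle the mice daily for a week beforehand. Test at a consistent time after 30 minutes of room acclimation, males first, cleaning between animals. In week one, run a 20-minute open field, then CatWalk, collecting at least three uninterrupted runs and accounting for speed, which affects most gait measures. In week two, run the rotarod from 4 to 40 rpm over five minutes, three trials daily for three days.

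Reaching is your most sensitive cortical test. Normally, you'd restrict gradually to about 90% of baseline weight, starting with a few mice and checking them daily, since mutants can become ill at acceptable weights. Shape for three to five days, then train for eight to ten at 30 trials daily. At 20 minutes per mouse, you'll want balanced batches. However, even this mild restriction can kill Rbp4-Cre mice with activated MEK1. Raf1 acts just upstream, though your allele may behave differently. With that driver, offer sucrose pellets in the home cage for a week, then remove chow for only 2 to 4 hours before one daily 5-minute session in all genotypes, piloting two hours first in both sexes. If restriction is poorly tolerated, stop, call the vet and borrow an irregular ladder.

Choose one primary measure per task in advance and treat the mouse as your replicate. Include sex and litter in the analysis, though you'll only detect large sex differences.

Collect tissue at a fixed interval after training. Perfuse about two thirds with 4% PFA for brain and cord histology, and rapidly freeze cortex from the rest for phospho-ERK blots. Weigh the hearts and livers, and save tail tissue to confirm genotypes.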